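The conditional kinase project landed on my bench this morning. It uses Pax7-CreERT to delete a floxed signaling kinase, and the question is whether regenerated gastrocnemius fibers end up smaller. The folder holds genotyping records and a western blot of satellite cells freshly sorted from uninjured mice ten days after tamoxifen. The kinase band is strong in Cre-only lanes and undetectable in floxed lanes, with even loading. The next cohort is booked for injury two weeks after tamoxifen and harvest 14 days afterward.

What I need to settle is whether these cells will begin repair without the kinase. Cutting out a gene only stops new production. A stable protein such as CaMKII can linger for months in satellite cells that are not dividing, making a mutant look normal. For a target like that, I would injure once to dilute it, let the muscle rebuild, verify depletion, and take my measurement after injuring again.

The blot in the folder answers this. It was made from freshly sorted cells out of uninjured muscle, so growth in culture cannot explain the missing band. The protein is already undetectable at ten days, and our injury comes later than that. An extra round would cost two months and fill the fibers with mutant nuclei before the test, making the result harder to interpret.

I am keeping the booking. Floxed and Cre-only mice will get identical tamoxifen and one injury. On day 14 I will collect the muscles, measure entire sections blind to genotype, and compare the per-mouse means.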